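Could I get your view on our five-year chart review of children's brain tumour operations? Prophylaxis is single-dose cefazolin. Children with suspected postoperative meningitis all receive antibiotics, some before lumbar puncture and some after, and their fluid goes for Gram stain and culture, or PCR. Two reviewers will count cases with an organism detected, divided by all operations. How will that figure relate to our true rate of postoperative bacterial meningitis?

It will probably underestimate your true rate, so I'd call it the rate of microbiologically confirmed meningitis.

The single cefazolin dose doesn't worry me much, as it enters spinal fluid poorly and is gone before most cases appear. But what about treatment started before the puncture? Those drugs are chosen to reach the fluid, and they can turn cultures negative within hours. Gram stain is insensitive when bacteria are scarce. PCR holds up better, but not every child gets it, and standard meningitis panels omit staphylococci and many hospital Gram-negatives. So some infected children drop out of your numerator while their operations stay in the denominator. Skin contaminants push the other way, though probably not enough to compensate.

I can't size the gap without knowing how many were pretreated. I'd have the reviewers record antibiotic and puncture times, then count probable cases separately using predefined clinical, cell count, glucose and lactate criteria. That broader count will include some chemical meningitis, so report confirmed and confirmed-plus-probable rates as a rough bracket.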